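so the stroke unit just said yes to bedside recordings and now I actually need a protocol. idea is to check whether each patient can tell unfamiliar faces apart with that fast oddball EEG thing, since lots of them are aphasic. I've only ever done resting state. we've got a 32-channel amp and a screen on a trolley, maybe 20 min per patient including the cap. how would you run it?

I'd run one condition, four 60-second sequences of upright unfamiliar faces at 6 Hz. One identity repeats and every fifth face is someone different, so discrimination appears at 1.2 Hz and its harmonics. Allow ten minutes for the cap, six for recording with rests, and four for repeats and removal.

- Use neutral, front-facing colour photos, cropped of hair and matched for luminance, with one sex and a new base identity per sequence. Vary size randomly from 80 to 120% to limit simple image cues, and add two-second fades at each end.
- Put the screen at a measured 80 cm, with faces about 10 cm tall (7 degrees). Enlarge them if the trolley has to sit further back, since small faces weaken the identity response even when 6 Hz is clear. At 60 Hz, each face cycle is ten frames. Send a trigger at sequence onset and verify timing once with a photodiode.
- Demonstrate looking at a cross on the bridge of the nose. Skip button presses, given aphasia and weakness, and watch their gaze instead.
- Screen for seizures and photosensitivity, get their glasses on, and note field loss or neglect.
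- Record at about 500 Hz, covering P7/P8, O1/O2, Oz and ideally PO7/PO8 and P9/P10. Ask staff whether the bed can be unplugged to reduce mains noise.

For analysis, filter at 0.1 to 40 Hz, interpolate bad channels and use an average reference. Cut each sequence to exactly 60 seconds (72 oddball cycles), average the waveforms, then take the FFT. Sum spectral segments centred on 1.2, 2.4, 3.6, 4.8 and 7.2 Hz, and compare the peak with about 20 surrounding bins, skipping its immediate neighbours. A common criterion is z above 1.64 in a predefined occipitotemporal region. Inspect each hemisphere too, as lesions can shift the topography.

A clear response supports discrimination, but an absent one doesn't prove impairment. If 6 Hz is also missing, suspect gaze, drowsiness, vision or the recording. If only the oddball is missing, repeat another day and also try the cross on an eye or lower on the nose, since even healthy adults can miss significance at one position and reach it at another.

Pilot on a few colleagues on the ward first, then collect age-matched controls with the same trolley.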